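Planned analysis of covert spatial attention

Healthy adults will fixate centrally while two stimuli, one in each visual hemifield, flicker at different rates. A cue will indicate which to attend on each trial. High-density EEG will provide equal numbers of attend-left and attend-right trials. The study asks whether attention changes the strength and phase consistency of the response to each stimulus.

Inference will cover the entire scalp. Selecting electrodes by response size, even across pooled conditions, presumes that attention preserves the topography. However, a contralaterally peaking response can be modulated ipsilaterally. How often this happens is unclear, so neither hemisphere will be favoured.

After omitting 0.5 seconds at onset, we will Fourier transform detrended epochs spanning whole cycles of both rates. The trial coefficients F will yield evoked power, |mean(F)|², and coherence, |mean(F/|F|)|.

For each stimulus and measure, participants' attended-minus-unattended maps will enter a cluster-based permutation test, with adjacency crossing the midline. Adjacent paired t-values of like sign passing p < .05 will be summed. Whole participant maps will be randomly sign-flipped 5,000 times, retaining each maximum absolute sum. Clusters must reach p < .0125 against this distribution, allowing for four tests.

We will display both conditions alongside their difference, which should resemble the response under pure gain. For alpha-band tags, we will check that effects are confined narrowly to the tag. Clusters will not be interpreted as exact boundaries or sources.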